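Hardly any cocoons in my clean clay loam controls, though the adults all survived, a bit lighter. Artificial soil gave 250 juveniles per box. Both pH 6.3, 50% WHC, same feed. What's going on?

My best bet is that the clay loam is too dry at 50% of water holding capacity. The same percentage doesn't give the same conditions in different soils, and 250 juveniles in artificial soil clears your worms and feed. These are the causes I'd consider, likeliest first.

1. The worms can't get enough water. Availability depends on suction, and clay holds much of its water tightly, so at 50% worms can survive but lose weight and stop laying. Match your artificial soil's suction, roughly −40 hPa (pF 1.6), rather than going by feel. Start near 75% of capacity, let it equilibrate for two or three days and adjust with a tensiometer, or read the water content from a retention curve. That target is workable rather than a proven optimum. Go drier if you see free water, since an overestimated capacity can leave clay sticky and airless.
2. It has too little organic matter. Eisenia is a compost worm and often loses weight and stops laying in mineral soil, especially if surface feed goes uneaten. Mix in about 1 to 2% dried, ground, drug-free cow or horse manure, as well as feeding 5 g weekly.
3. The structure is too dense. Clay mixed wet packs into clods, and the worms stay at the surface or along the walls. Sieve to 4 mm when just moist, fill the boxes loosely, and then spray the water on without stirring.
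4. Salts or residues are present. This is less likely, but check conductivity and ask about recent fertiliser and fungicide use.

To tell them apart, first tip out a box and look at the moisture, clods and where the worms are. Wet-sieve it too, because clay-coated cocoons are easily missed. Then run three boxes each of the soil as it is, at matched suction, with manure mixed in, and loosened with 20% sand, alongside artificial soil. Weights and cocoon counts after two to three weeks should show which change works.

Apply any fix to every treatment and report it, since amendments alter bioavailability and the moisture will probably exceed the guideline's 40 to 60%. If nothing gets you comfortably above 30 juveniles per box, switch to Folsomia candida or Enchytraeus crypticus, which usually cope better with heavy soils.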